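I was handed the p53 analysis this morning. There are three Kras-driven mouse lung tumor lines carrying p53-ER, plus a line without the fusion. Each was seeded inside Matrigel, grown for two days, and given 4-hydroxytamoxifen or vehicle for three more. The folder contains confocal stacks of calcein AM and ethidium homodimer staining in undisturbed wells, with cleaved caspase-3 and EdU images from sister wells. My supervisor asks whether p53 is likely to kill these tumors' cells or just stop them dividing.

My first question is whether these cultures could have shown killing. I would worry if the images came only from monolayers, since lung tumor cells like these can merely arrest on plastic even though p53 also triggers apoptosis in the animal. But ours grew inside Matrigel and were stained in place. That concern does not apply, and I can score the images as usual.

I'll count through several planes per stack, take dead / (live + dead), and compare each line with its own vehicle wells. The fusion-free line will tell me whether the drug itself is toxic. I'll also note where dead cells sit, because the middles of big colonies can die without treatment.

If the dead fraction and cleaved caspase-3 rise together, I'll call it apoptosis. If EdU labeling drops, I'll report arrest, and I may well find both.

I won't predict a percentage killed in mice. Evidence that gels mirror tumors is qualitative and varies among labs, so I'll suggest checking any available tumor sections with TUNEL and Ki67.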